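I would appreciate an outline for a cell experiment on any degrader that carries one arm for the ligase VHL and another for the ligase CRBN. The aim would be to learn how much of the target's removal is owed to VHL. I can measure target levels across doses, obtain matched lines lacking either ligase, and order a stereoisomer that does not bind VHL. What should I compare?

People usually compare the degrader with its stereoisomer, but that swap can change more than VHL binding. For AB3067 in HEK293 cells, the stereoisomer degrades BRD4 more potently, even though deleting VHL weakens the original by tens of times. Your pair might mislead in the same way.

Titrate the unchanged degrader in wild-type and VHL-knockout cells, and divide the knockout's half-maximal concentration by the wild-type value. Accept the stereoisomer comparison only if both compounds give overlapping curves in the knockout. Otherwise, use the unchanged degrader's shift alone.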